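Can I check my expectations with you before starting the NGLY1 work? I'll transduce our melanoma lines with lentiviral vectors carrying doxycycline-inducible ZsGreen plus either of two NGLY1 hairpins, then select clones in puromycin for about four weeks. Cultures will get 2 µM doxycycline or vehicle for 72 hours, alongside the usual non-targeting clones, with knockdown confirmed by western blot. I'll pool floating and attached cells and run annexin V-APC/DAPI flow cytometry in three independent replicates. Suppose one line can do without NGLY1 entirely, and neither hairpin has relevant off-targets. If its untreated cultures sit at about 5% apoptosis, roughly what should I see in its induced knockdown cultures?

If NGLY1 is dispensable and the hairpins are clean, any extra death has to come from induction or handling, so I'll follow the cells through. During selection the hairpins should be largely silent, and leakiness would cost this line little anyway.

Then comes doxycycline. I make 2 µM roughly 1 µg/mL, an ordinary induction dose. It can partly inhibit mitochondrial translation and slow growth, but appreciable apoptosis generally takes around ten times as much or more. ZsGreen and hairpin expression add some burden, though three days of it is unlikely to kill more than a few percent of cells. The induced non-targeting clones share these exposures and would reveal an unusually sensitive line.

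At harvest, pooling floating and attached cells keeps the dying fraction in the sample. Some fully fragmented cells will be lost as debris, and rough detachment can create annexin-positive cells, but both effects should be similar across arms. At the cytometer, I wonder whether bright ZsGreen could masquerade as death in induced cultures. Its emission is well separated from red-excited APC, and any spill into the DAPI channel can be compensated with an induced, unstained sample. Dying cells can lose ZsGreen, so I would count all cells without gating on green.

I would expect about 5% apoptosis in the induced knockdown cultures, perhaps a point or two either way, with both hairpins resembling their vehicle controls and the induced non-targeting clones despite clear NGLY1 loss on the blot.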